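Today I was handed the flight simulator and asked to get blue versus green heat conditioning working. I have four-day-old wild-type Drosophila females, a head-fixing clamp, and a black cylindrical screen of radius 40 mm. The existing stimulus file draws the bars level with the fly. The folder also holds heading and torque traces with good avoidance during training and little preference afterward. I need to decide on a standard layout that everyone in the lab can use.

My first instinct is to keep the file, since ommatidia are densest near the equator and the flies clearly respond to heat. But avoiding heat while it is on does not show that they will remember anything. On black, bars at or below eye level can leave memory near zero while discrimination looks much the same. My main job is to move the bars up to about +20°.

I will draw four alternating bars, 90° apart, each 40° wide and 20° high. Their edges belong at +10° and +30°. Using R × tan(elevation), I get 7.1 mm and 23.1 mm above the eye.

Those heights are only right if the head is level. In front, retinal elevation is roughly pattern elevation minus upward pitch, so careless gluing could put me back at the equator. I will measure and level each head under the scaled eyepiece, with the clamp in its rig orientation. Tilting heads down is an incomplete shortcut because lateral images barely move.

I should not treat +20° as universal. The mechanism is unknown, and the value rests on one strain in one apparatus. I will assign separate flies to −20°, −10°, 0°, +10°, +20° and +30°. My deciding score will be (safe time − punished time)/total time with the heat off. I will compare groups by Kruskal-Wallis and retest the winner in fresh flies, since the best of six may be partly luck.

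If scores remain poor, I will check the geometry again, then the traces. From the Fourier amplitudes of the pretraining heading histogram at periods of 180°, 120° and 72°, I can compute 2 × A180/(A120 + A72). About one would suggest no spontaneous preference. I can also low-pass training torque at 6 Hz and count spikes over three standard deviations from zero. The punished-minus-safe spike rate, divided by the overall rate, should be highest around the elevations that support memory.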